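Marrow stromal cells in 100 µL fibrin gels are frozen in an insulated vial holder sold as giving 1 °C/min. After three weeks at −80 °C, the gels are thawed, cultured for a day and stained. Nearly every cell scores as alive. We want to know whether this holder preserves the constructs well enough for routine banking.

Approving the holder now would count injured cells as healthy survivors. Consider how the data arise.

Apart from the period of ice formation, cooling rate is roughly (sample temperature − freezer temperature)/(R × C), where R is thermal resistance and C is heat capacity. Construction and loading set these terms, so identically rated holders can differ about threefold in cooling time. The rate must therefore be measured. Log a probe in a vial of freezing medium every minute, with the intended load, over about four runs. Divide 30 °C by the minutes between −10 and −40 °C. If the answer is well above 1 °C/min, add insulation or mass and repeat.

The stain, in turn, reports intact membranes, which injured cells can retain for days. It follows that you need a later, functional test. Compare thawed and same-batch unfrozen gels at 24 and 96 hours for death, VEGF secretion and total cells (density × gel volume, since gels shrink). Evidence tying late damage to cooling speed alone is limited, so require both a reproducible curve and renewed growth.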